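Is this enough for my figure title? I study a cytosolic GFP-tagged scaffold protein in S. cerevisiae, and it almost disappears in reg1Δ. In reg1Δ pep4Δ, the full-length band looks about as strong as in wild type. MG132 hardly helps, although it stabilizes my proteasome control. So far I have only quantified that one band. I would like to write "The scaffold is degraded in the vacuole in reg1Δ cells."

Not yet. Your blot supports "Loss of the scaffold requires Pep4," with a legend allowing either vacuolar degradation or an indirect effect. A soluble protein under nutrient control might recover because disabling the vacuole changes the signaling that destabilizes it. How often that happens is unknown, and the mechanism is speculative, but three checks will help.

Most importantly, put wild type, reg1Δ, pep4Δ and the double under the microscope with CMAC. Quantify the lumen and cytosol separately. Your title predicts that the double has GFP-filled vacuoles.

Then examine reg1Δ itself for luminal signal and the protease-resistant GFP fragment at about 27 kDa. The fragment's share of total signal, free / (free + full-length), should go up relative to wild type and down in the double. Use an internalized GFP-tagged permease as a control.

Finally, run the lysates with and without lambda phosphatase. If deleting PEP4 removes a phosphorylation shift, suspect an upstream change.

Keep your title if you find vacuolar buildup and Pep4-dependent cleavage. If the scaffold comes back in the cytosol, leave the compartment open.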